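How much can an organism lose and still succeed? Delete a receptor from many neurons in a mouse's hippocampus, and the animal may still handle tasks that depend on that region. Possibly the untouched neurons are enough. You have to record from cells one at a time to appreciate the loss.

Or give immunodeficient mice an ample dose of a poorly colonising Borrelia mutant. It can reach the same numbers as its parent, probably because both run into an upper limit, although at a tenth of the dose it lags far behind. In both examples, a good final outcome is compatible with a badly diminished capacity.

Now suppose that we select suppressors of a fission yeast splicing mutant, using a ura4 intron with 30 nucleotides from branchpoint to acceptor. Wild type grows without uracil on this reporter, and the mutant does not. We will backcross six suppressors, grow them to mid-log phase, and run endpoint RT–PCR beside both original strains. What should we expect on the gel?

Notice that we picked our winners by an outcome, and now hope to see an amount. If success comes cheaply, the winners needn't have much. A colony is our competent mouse, and spliced message is its stock of working neurons. The weak intron acts like the low bacterial dose, making the test hard enough to separate the strains. But it does so by leaving everybody short of product.

So expect mostly unspliced RNA in every lane, wild type included. You might wrongly decide that the suppressors restore growth without improving splicing.

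A gel discriminates at higher splicing efficiencies than a plate does. Keep this reporter for selection, and test spacings of 12, 16 and 21 in the two original strains. Find the one with an obvious wild-type product and much less in the mutant, perhaps 21, and don't reject it because both grow. Put that construct into your suppressors, and ask whether the band comes back.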